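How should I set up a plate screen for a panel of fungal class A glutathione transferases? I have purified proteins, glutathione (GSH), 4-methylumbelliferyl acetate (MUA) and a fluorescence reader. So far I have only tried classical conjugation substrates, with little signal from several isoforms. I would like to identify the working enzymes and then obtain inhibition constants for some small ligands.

Treat the reactions with and without GSH as two independent assays. These enzymes can cleave MUA slowly on their own. GSH accelerates some but makes others undetectable, probably because the binding sites overlap. Using GSH-free wells as negative controls therefore throws away good candidates.

1. Set up 200 µL wells containing 2 µM enzyme and 200 µM MUA in 30 mM Tris-HCl, pH 8.0. Nanomolar enzyme may look dead.

2. Test each protein at zero and 5 mM GSH. Both need their own enzyme-free blank, as GSH cleaves MUA too.

3. Record fluorescence every minute for an hour (excitation 355 nm, emission 460 nm). Without GSH, expect only about 3–30 µM product.

4. Accept an enzyme if its initial slope is clearly above the corresponding blank in either assay. Check that product exceeds enzyme concentration, and test a mock purification for host esterase.

5. Fit kcat and Km in both conditions over 10–800 µM MUA. GSH can raise both, and the effects can cancel at one concentration.

6. Measure inhibition without GSH, using up to 500 µM MUA (S) and 10 mM ligand (I). Compare the competitive fit, v = Vmax·S/[Km(1 + I/Ki) + S], with the noncompetitive fit, v = Vmax·S/[(1 + I/Ki)(Km + S)]. Add aromatic ligands to product standards to check for quenching.

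7. If GSH does not compete with MUA, you may be probing another site. Try displacing 8-anilino-1-naphthalenesulfonate from 3 µM protein (excitation 385 nm, emission 475 nm), after confirming that GSH displaces it. Neither probe works for some isoforms.

The evidence is limited to very few fungi and one GSH level, and site overlap is inferred from kinetics. Titrate GSH yourself to tell true suppression from a small signal buried in a larger blank. Other enzyme classes may require GSH.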